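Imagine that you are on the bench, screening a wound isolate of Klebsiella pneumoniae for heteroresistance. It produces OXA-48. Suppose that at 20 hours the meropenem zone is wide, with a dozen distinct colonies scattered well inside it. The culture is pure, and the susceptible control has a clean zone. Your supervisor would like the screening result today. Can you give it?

Think about when an overnight answer misleads us with OXA-48-like producers. It happens when the zone looks empty, because colonies can take until 40 hours to show. Such a plate needs another day before anyone calls it negative.

Ours already has obvious colonies, from a pure culture, with a satisfactory control. Waiting would add nothing to the screening call. A claim of true heteroresistance would still need species confirmation and a prompt MIC comparison with the parent, but your supervisor asked about the screen. Report it as positive today.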